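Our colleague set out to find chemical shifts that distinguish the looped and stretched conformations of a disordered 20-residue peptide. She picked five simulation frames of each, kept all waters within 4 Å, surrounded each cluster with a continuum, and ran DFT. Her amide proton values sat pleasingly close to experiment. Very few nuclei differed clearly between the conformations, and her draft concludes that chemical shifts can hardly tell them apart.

Retaining the hydration shell is customary, but with five frames it adds random solvent variation that can swamp conformational differences. Matching experiment does not rule this out. She should rerun the frames in the continuum alone, since the resulting amide proton bias largely subtracts away.

She should then rank every nucleus, whatever its type, by the gap between means divided by the pooled standard deviation, requiring more than 3.29. UCBShift-X offers a cheap second opinion that may rival DFT. Because other groups' experience is inconsistent, she should compare both runs' scatter before rewriting.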